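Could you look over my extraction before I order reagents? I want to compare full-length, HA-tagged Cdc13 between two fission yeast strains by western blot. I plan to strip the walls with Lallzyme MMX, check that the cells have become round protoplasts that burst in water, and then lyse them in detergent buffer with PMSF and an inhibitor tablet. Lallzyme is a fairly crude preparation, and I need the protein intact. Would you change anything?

Your plan suits the job. The combination of Lallzyme and PMSF would worry me if you were preparing cells for expansion microscopy with barely any proteinase K. In that setting, inhibitor present during wall digestion leaves cells misshapen or far short of their expected size. But you are running a western. No specimen needs to swell, and every cleaved molecule of Cdc13 is lost from the band you intend to quantify. You will also have verified wall removal before adding inhibitors.

Digest both strains for the same time in osmotically supported buffer, and do your water test on an aliquot of each. Pellet the protoplasts gently and wash them in cold sorbitol buffer to remove the enzyme. Add PMSF to the lysis buffer just before use, since it decays in water, and lyse on ice. Heat the extracts promptly in SDS sample buffer, load equal amounts of protein, and normalize the full-length band to a total protein stain.

Order both the PMSF and the tablets, and use them in every lysate.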